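A hearing researcher who sees injured cochlear tissue light up will naturally credit the calcium indicator. Yet tissue with no indicator can brighten too, probably because shrinking cells alter its optics. The brightening lasts about as long as a calcium response, and can exaggerate one.

A microbiologist likewise credits changes in optical density to cell numbers. But bacteria growing in brown wood extract can bleach it, cancelling the cloudiness they add, so that a growing culture seems dormant. In both cases, something besides the target contributes to the reading, and the experiment itself changes that contribution.

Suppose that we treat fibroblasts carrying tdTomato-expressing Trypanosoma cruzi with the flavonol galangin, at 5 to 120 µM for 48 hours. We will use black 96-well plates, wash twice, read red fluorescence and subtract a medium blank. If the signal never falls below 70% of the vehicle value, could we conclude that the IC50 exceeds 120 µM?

Each step up in dose adds more of a substance that can itself emit light. A detector sums whatever reaches it, so a growing background can conceal a shrinking target. Treated fibroblasts may shine without a reporter, as the cochlea does, and two opposing changes may cancel, as in the wood extract. Here the compound's light would replace that of lost parasites, and an active compound would be dismissed.

The conclusion is therefore unsafe. In Leishmania-infected macrophages, flavonol aglycones can obscure tdTomato at tens of micromolar, despite washing and blank subtraction. Although they glow mainly green, compound held by the cells probably spills into the red channel.

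For fibroblasts this is a suspicion, so read washed, uninfected cells at every dose. Accept fluorescence only where their background stays within vehicle variation and the infected signal does not climb with dose. To obtain the IC50, stain parallel slides with Giemsa, count amastigotes in 200–500 cells per culture, and fit the decline in parasites per cell.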